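A treatment that alters the making of a signal will seem to alter whatever that signal represents.

In yeast, the sensor HyPerRed brightens in response to hydrogen peroxide. Continuous blue light generates peroxide but also bleaches the sensor, so stronger light gives dimmer traces. The rise is recovered by dividing by a peroxide-insensitive sensor given identical illumination.

In rapid antibiotic testing, a dye enters leaky bacteria and prevents amplification of their DNA. With an enhancer present, resistant E. coli exposed to ampicillin can register as dead, possibly because stressed walls admit dye. Untreated controls reveal nothing amiss. In each case, the informative control must undergo the treatment too.

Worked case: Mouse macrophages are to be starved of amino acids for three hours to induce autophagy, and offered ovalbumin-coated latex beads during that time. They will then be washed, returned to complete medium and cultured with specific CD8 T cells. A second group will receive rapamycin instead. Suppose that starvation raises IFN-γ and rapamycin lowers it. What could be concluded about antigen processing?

Neither treatment is confined to the step under study. Bead uptake, like dye entry, determines how much material reaches the assay, while the capacity to stimulate T cells, like intact sensor, determines how much signal comes out. A change in either could be mistaken for altered processing, so nothing about processing follows yet.

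Both concerns arise in human B-cell lines, although they remain suspicions for macrophages. Starvation can increase uptake. Rapamycin can depress IFN-γ after washing, even with preprocessed peptide and apparently normal viability, uptake and MHC-I, possibly through impaired stimulation or carryover.

Plan for a net fall with rapamycin, and include minimal peptide under every treatment and control condition. Titrate it and the beads to similar, subsaturating responses. Calculate R as treated divided by control IFN-γ, then test D = ln R(beads) − ln R(peptide). Two falling ratios with D near zero suggest general suppression. Unlike the insensitive sensor, however, peptide bypasses two steps, uptake and processing. Measure labelled-bead uptake as well, and assign to processing only the part of D that it cannot explain.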